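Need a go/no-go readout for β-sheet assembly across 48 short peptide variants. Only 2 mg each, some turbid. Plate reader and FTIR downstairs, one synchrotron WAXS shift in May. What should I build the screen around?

Build it around FTIR, which reports β-sheet directly, tolerates turbidity and needs little material. Use the May shift for supporting evidence on packing.

1. Dissolve 1 mg of each at 10 mg/mL in one common D₂O buffer, check the pD, and keep the rest dry. Residual TFA absorbs near 1673 cm⁻¹, so freeze-dry from 5 to 10 mM HCl first if it swamps the band.
2. Measure at 24 hours and one week, including known positive and negative peptides. Resuspend, put 5 to 10 µL on the ATR crystal, and keep it covered, since drying can create β-sheet. Collect 128 scans at 4 cm⁻¹ and subtract buffer.
3. Call a clear band at about 1615 to 1630 cm⁻¹ a go, and only a broad band near 1645 a no-go at that concentration. Mark shoulders as uncertain, and beware that glutamine side chains absorb near 1635 in D₂O.
4. Take about 30 µL of each uncertain sample, your best hits and a few negatives to WAXS with matched buffer, looking for the 4.7 Å reflection. Don't reject a variant just for lacking it, since some β-sheet fibrils pack differently and may show a peak near 6 Å instead. Check those for fibrils by small-angle scattering or electron microscopy.

With only a transmission accessory, use CaF₂ windows and a 50 µm spacer. Thioflavin T on the plate reader (about 20 µM, excitation 440 nm, emission 485 nm) is better for following kinetics in confirmed hits, but it misses some short-peptide fibrils and turbidity distorts it, so don't reject variants on it.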